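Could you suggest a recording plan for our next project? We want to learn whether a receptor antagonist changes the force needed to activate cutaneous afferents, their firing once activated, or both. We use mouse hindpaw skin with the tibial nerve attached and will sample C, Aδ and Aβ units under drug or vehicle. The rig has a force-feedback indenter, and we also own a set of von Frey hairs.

Most people would find thresholds with the hairs and save the indenter for firing curves. That pairs a coarse measurement with a fine one. Hairs are often spaced about twofold apart, so a real threshold increase can produce tied medians and fewer spikes, imitating a pure loss of gain.

Use the indenter for both questions. At each unit's most responsive spot, increase force smoothly from 0 to 100 mN across 10 seconds and read the force when the first evoked spike occurs. Slow this ramp if pilot units fire straight away, then use one speed and one tip throughout. Log units that stay silent as exceeding the maximum. Collect firing curves separately, using 10-second holds between 2 and 150 mN.

Report the drug-minus-vehicle threshold difference by class, and claim preservation only where its confidence interval rules out a shift that matters. Take care with rapidly adapting units, whose velocity dependence may make slow ramps unsuitable. The ramp's advantage is inferred from indirect evidence, which you can check by testing units both ways.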